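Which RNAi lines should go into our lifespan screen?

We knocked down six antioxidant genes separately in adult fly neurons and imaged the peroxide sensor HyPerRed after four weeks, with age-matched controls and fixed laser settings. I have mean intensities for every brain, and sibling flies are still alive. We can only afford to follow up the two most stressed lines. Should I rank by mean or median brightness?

Each intensity arises from two things: how much working sensor remains, and how oxidized it is. Weeks of disrupted redox metabolism can extinguish sensors beyond the fading that comes with age, so either ranking could put your most stressed line last. Matched ages and settings cannot correct a loss that depends on genotype.

Before ranking, compare every line with sensorless brains to establish background. Then challenge sibling brains with 600 µM peroxide followed by 10 mM pyruvate, looking for a rise and then a fall. These doses come from permeabilized larval tissue and may need adjusting. Compare lines only at an age when all remain visible and responsive, which may mean repeating around day five. Count dark brains per line and report them as unmeasurable.

For the four-week ranking, stain fixed siblings for 4-hydroxynonenal and divide by N-cadherin staining in the same region. This measures lipid damage without needing a working sensor.

Evidence for sensor loss is limited and its cause unproven, so don't select a line just because it is dark.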